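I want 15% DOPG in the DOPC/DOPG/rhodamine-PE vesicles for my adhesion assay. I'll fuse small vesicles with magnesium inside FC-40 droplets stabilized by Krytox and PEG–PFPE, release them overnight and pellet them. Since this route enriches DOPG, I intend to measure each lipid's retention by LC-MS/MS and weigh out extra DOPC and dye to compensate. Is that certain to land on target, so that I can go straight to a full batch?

No, it's only the first thing to try. From an 84:15:1 mix, I should expect DOPC and the dye to come through about a third as well as DOPG. The correction assumes those retentions hold when I change the mix, and they may not.

I'll run input and product with EquiSPLASH at 0.05 μg/mL per lipid. Each lipid's final standardized signal over its initial one, divided by the same quotient for DOPG, gives me r. The dye has no matched standard, so its number will be rougher. For targets tᵢ, I weigh out xᵢ = (tᵢ/rᵢ)/Σ(tⱼ/rⱼ). Retentions of one third turn 84:15:1 into 252:15:3, or roughly 5.5% DOPG.

I also need enough vesicles. Starting at 15% DOPG gives about half as many as starting at 30%, so going lower may cost me fusion and yield.

I'll make a small pilot with the oil, release and spins unchanged, repeat the LC-MS/MS, and size and count the product. I'll scale up once composition, diameter and number all suit the assay.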